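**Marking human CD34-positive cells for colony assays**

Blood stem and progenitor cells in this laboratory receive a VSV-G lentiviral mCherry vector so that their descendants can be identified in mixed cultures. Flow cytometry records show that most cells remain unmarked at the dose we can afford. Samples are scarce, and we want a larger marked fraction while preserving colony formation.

1. Pilot thickened medium before buying more vector, which gives diminishing returns. In primary NK cells, methylcellulose at 3 centipoise (cP) boosts baboon-envelope (BaEV) lentiviral delivery some five- to eightfold with no apparent toxicity. Stem cell evidence is preliminary, so your gain may differ.
2. Match envelope to cell, because the effect seems to require receptor expression. Either VSV-G or BaEV is reasonable here, although NK cells need BaEV.
3. Calibrate your methylcellulose in a capillary viscometer at 37°C, since grades vary. Viscosity is approximately 0.69 cP multiplied by the sample-to-water flow time ratio.
4. Divide one donor's cells among plain medium and final viscosities of 2, 3 and 5 cP. Bracketing matters because the optimum is intermediate. Keep your usual cytokines and a nonsaturating vector dose throughout.
5. Withhold commercial enhancers. With NK cells they are less effective than thickening and redundant beside it.
6. Wash at 24 hours to end exposure, and plate colonies to check function.
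7. Measure viable mCherry-positive cells in liquid culture about nine days later, because early fluorescence overstates stable marking.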